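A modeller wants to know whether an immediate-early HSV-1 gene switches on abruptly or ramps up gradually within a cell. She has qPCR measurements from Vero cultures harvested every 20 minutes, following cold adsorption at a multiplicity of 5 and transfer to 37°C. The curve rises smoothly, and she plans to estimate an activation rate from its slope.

If a cell starting at time T contributes f(t − T), a lysate measures the average of f(t − T) across cells. Even abrupt switches therefore produce ramps when T varies. Tighter entry cannot remove this blur, because much variation apparently develops after genomes reach the nucleus.

Before fitting, repeat with cold-bound cells moved quickly to 39°C and kept there, which narrows T most. Raise multiplicity to about 20 too, since saturating infection does not settle timing. The rate then describes 39°C, with some blur remaining. Evidence rests largely on a heat-responsive reporter, so verify narrowing for this gene in individual cells.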